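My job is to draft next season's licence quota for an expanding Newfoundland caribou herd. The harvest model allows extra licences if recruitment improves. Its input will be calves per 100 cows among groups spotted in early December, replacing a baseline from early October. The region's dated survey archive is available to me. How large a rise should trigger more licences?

December sounds cautious, but it could flatter recruitment. During growth, Newfoundland caribou ratios average about 10 calves per 100 cows higher for each month later that surveys fall. My two months could therefore supply around 20 without better survival.

I will request an October flight. Failing that, I will regress archived growth-period ratios on survey day, allowing for herd and a linear year trend, and multiply both 95% limits of the slope by 60 days. Unless the rise clears that range plus sampling error, I will leave the quota unchanged.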